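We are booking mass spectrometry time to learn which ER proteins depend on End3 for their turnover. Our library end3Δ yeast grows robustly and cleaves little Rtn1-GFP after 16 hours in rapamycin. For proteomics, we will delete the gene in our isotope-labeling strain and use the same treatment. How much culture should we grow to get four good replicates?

Hold the booking, because fresh end3Δ cells will probably die extensively by 16 hours, and any volume would give you a proteome confounded by death. Your library strain's vigor hints at a suppressor. Check whether only fresh knockouts are temperature sensitive, and measure their survival early and late in rapamycin. Plan to deplete End3 and Pan1 with auxin-inducible degrons, then score Atg11 colocalization with Atg40 at zero and three hours. That tests an early step, before much ER is degraded, so use a milder mutant such as myo5Δ for the overnight proteomics.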